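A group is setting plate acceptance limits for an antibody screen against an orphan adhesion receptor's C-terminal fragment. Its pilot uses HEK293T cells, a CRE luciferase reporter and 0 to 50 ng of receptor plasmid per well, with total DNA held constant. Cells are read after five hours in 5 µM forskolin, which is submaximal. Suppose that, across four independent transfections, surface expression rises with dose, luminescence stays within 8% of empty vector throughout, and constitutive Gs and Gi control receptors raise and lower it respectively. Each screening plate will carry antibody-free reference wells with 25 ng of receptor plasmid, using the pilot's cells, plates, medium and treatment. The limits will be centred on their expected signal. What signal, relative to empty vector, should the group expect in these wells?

The reference wells will contain 25 ng of receptor plasmid, which lies inside the pilot's range of 0 to 50 ng. Across that range, luminescence stayed within 8% of empty vector in four independent transfections. The cells, plates, medium and treatment will be unchanged, so this forecast is an interpolation from direct measurements.

There is a reason to have expected something different. An adhesion receptor's C-terminal fragment can expose a tethered agonist and signal constitutively. However, that does not require coupling to Gs or Gi, and activity through another pathway need not register on a CRE reporter. The general expectation should only outweigh the pilot if the assay was unable to show an effect.

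Failed expression would produce a flat line, but surface receptor rose with dose. A saturated reporter could conceal stimulation, but the forskolin is submaximal and the Gs control raised the signal. Inhibition was also detectable, because the Gi control lowered it. Constant total DNA removes the obvious loading artefact. Stimulation could conceivably be cancelled by toxicity or competition for expression machinery, although a close balance at every dose is unlikely, and the same balance would carry over to the screen anyway.

The reference wells contain no antibody, so antibody-driven activation or clustering cannot shift them. Forskolin will raise their raw counts well above those of unstimulated cells, but it does the same for empty vector. Daily differences in cell number or reagent strength should likewise largely cancel in a ratio taken within a plate. None of this shows that the receptor is inactive in every pathway, but the limits do not depend on that question.

I would expect about 100% of the forskolin-treated empty-vector signal and centre the limits on a ratio of 1.0. Their width should come from the pilot's well and plate variability, since individual wells may scatter by more than 8%. I am highly confident that the average will sit close to empty vector under these conditions.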